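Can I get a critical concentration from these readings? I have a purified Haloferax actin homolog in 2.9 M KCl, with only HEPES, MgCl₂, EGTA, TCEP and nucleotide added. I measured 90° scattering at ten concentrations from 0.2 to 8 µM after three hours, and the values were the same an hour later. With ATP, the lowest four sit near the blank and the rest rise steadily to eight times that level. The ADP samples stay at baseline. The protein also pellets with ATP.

Most people would start by fitting a flat baseline joined to a rising line, and that is right for your data.

The concern with haloarchaeal actins in molar KCl is that one can pellet with ATP while giving no detectable scattering. In that case, a crowder such as PEG 8000 can bring out a signal. Your ATP samples already reach eight times the blank in plain buffer, while ADP does nothing, so you have no detection problem. Adding PEG would only risk shifting the threshold and crystallizing salt.

Subtract the matching buffer and nucleotide blank, then fit I = b + m·max(0, C − Cc). Here C is total protein, b is the baseline, m is the rising slope and Cc is the critical concentration. Keep the four low points, since they anchor the baseline. Your unchanged later readings support treating these as plateau values.

Report the breakpoint as an apparent Cc, with its uncertainty, salt concentration and temperature. For an independent check, plot pelleted against total protein and compare the x-intercept.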